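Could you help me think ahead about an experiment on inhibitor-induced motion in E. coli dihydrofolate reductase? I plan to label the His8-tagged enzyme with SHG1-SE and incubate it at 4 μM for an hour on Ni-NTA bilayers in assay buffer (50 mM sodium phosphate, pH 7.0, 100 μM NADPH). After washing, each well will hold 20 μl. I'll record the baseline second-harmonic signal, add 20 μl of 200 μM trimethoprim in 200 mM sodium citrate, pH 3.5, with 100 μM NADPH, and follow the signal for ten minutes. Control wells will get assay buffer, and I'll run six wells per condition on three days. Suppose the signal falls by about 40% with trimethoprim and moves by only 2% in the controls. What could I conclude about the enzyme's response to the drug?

Let's write down what is in the well after injection. We have 100 μM trimethoprim, but also 100 mM citrate against only 25 mM phosphate. The citrate wins, leaving us at roughly pH 4 or a little below. Our controls stay at pH 7 with no citrate, so their 2% change tells us only that injection and dilution are harmless.

Now we look at the tether. Histidines must be unprotonated to bind nickel, and their pKa is around 6. At pH 4 we are using conditions that elute His-tagged proteins, with citrate also competing for the nickel. Released protein tumbles and contributes essentially no coherent signal. Since intensity scales roughly with the square of surface density, losing only about 23% of the protein would give a 40% fall, ignoring background. That much loss, or more, is entirely plausible. Could trimethoprim itself strip the protein? At 100 μM it is a poor competitor for an eight-histidine tag, so we can set that aside.

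Whatever remains attached is also changed by the acid. The enzyme's charge shifts, it may tilt or partly unfold, and NADPH degrades appreciably over minutes at this pH. These effects could also move the signal substantially without any drug binding.

We therefore couldn't conclude anything about the response to trimethoprim. The likeliest cause of the fall is the acidic citrate, largely through protein release. We should prepare the drug in assay buffer with NADPH, using a little DMSO if needed, match that solvent in the controls and baseline, and confirm that the mixture stays at pH 7. Injecting the citrate solution without drug should reproduce much of the fall and would confirm the explanation, but subtracting it would not rescue the experiment. Only a difference from matched vehicle at neutral pH would support drug-induced reorientation.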